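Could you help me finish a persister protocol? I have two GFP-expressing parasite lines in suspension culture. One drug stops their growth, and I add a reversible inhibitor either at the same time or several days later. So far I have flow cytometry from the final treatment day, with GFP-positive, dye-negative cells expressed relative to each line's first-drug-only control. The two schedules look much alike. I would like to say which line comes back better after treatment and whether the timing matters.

Add a drug-free recovery phase, because your cytometry cannot answer either question. Quiescent cells can retain GFP and exclude dye after losing the ability to divide, even when the inhibitor is reversible. The line that stains better may recover less often, and schedules that stain alike may recover differently.

Set up independent cultures for every line, dose and schedule, including first-drug-only controls. At washout, record absolute viable counts, since your ratios hide differences in baseline survival.

Fix a deadline, such as day 21, and look weekly for motile, multiplying cells. Check that the controls regrow and that each positive culture survives passage.

For each condition, divide the number regrown by the number started, and attach an exact binomial interval. Base both comparisons on these fractions. Three or four cultures give only a rough estimate, so expand the conditions that matter most.

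Keep the negatives for several more weeks, as recovery can be slow, and describe them as showing no regrowth by the last day checked. Repeat the exercise if you change drugs, because some show no such mismatch.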